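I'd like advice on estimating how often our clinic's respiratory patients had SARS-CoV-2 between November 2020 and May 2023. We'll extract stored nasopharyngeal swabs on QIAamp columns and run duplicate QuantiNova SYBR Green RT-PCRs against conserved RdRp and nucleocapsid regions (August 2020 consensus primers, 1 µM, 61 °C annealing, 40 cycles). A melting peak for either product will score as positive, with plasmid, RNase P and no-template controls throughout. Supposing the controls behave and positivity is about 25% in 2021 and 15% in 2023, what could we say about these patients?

Viral RNA must first reach the swab, survive storage and be recovered from the column. Some is lost at each step, and RNase P cannot fully vouch for its survival, since that control can also amplify human DNA. In properly frozen swabs, however, losses mainly affect samples already near the detection limit, while most acutely symptomatic patients carry orders of magnitude more. The 2021 swabs have also been stored longest, so degradation would tend to shrink the observed decline.

The recovered RNA must then be copied using primers designed in August 2020, and later variants could carry mismatches. To turn a true 25% into 15%, the assay would have to miss 40% of infections in 2023. Because either product counts, both targets would have to fail in the same specimen. Omicron differs from early virus at only a few bases per thousand, disproportionately in spike, and most single mismatches merely delay amplification. One target might weaken, but losing two conserved targets is unlikely. A substitution within an amplicon typically moves its melting peak by roughly a degree or less, leaving it recognisable.

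Finally, SYBR Green reports any double-stranded product, including dimers encouraged by 1 µM primers and 40 cycles. These usually melt below the intended products, so matching peaks to the plasmid controls, with clean no-template wells, leaves little room for an error of ten percentage points.

The results can therefore be read as they stand. About one in four sampled respiratory patients in 2021, and about one in seven in 2023, had detectable SARS-CoV-2 RNA when swabbed, and the difference is unlikely to be caused by variant escape. The 2023 figure covers only January to May, so it is best compared with the same months of 2021. Both figures describe infection at the visit among patients swabbed at this clinic, rather than community prevalence or whether those patients were ever infected.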